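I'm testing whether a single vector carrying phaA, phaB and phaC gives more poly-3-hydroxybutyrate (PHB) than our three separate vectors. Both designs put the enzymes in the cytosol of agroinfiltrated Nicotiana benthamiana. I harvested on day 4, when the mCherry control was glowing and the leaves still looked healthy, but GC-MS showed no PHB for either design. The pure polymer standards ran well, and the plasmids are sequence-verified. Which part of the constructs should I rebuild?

Do not rebuild anything yet. Cytosolic PHB accumulates slowly, so working constructs can read blank while mCherry is at its brightest. Repeat the comparison with P19 and pathway-free controls, marking the infiltrated patches. On day 5, re-infiltrate all those patches with identical mixtures from fresh cultures, then harvest on day 13. Record leaf damage, but do not harvest early just to avoid it. Compare the designs once your three-vector reference exceeds the controls and the quantification limit. This schedule is workable but unoptimised, so shorten it only if a pilot finds measurable polymer sooner.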